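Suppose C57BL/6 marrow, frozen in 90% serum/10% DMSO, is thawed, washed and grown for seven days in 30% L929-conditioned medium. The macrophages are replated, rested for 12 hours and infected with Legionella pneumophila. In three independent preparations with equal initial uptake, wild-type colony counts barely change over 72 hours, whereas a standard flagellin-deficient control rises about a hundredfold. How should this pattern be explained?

Equal uptake places the difference after entry, and the hundredfold rise of the flagellin-deficient control shows that these macrophages can support Legionella replication. What needs explaining is a restriction that depends on flagellin. C57BL/6 mice carry a functional Naip5 allele, which provides exactly this kind of recognition.

One possible concern is that freezing in DMSO left the cells abnormally activated or altered their handling of bacteria. However, the DMSO is washed away, and the macrophages arise through a week of division and differentiation from surviving precursors. To account for the result, a lasting change would have to create a roughly hundredfold difference selective for flagellin in three independent preparations. General activation or poor cell health would also limit the control, which grows well. Freezing might modestly shift absolute counts, but it is an implausible source of this pattern.

Another possibility is that L929-conditioned medium or replating primed the cells, for example through low levels of type I interferon. Both infections share those conditions, however, and the control again shows that any general antimicrobial effect is too weak to prevent growth.

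The pattern is best explained by normal flagellin-dependent restriction through the NAIP5/NLRC4 inflammasome. Flagellin reaching the cytosol during Dot/Icm secretion is bound by NAIP5, which engages NLRC4 and activates caspase-1. Gasdermin D cleavage and pyroptosis then remove the replication niche, keeping wild-type counts nearly flat, while the flagellin-deficient control avoids this detection and multiplies. Colony counts alone do not directly demonstrate each step, but this is the expected behaviour of C57BL/6 macrophages and indicates that the frozen marrow yields cells with this defence intact.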